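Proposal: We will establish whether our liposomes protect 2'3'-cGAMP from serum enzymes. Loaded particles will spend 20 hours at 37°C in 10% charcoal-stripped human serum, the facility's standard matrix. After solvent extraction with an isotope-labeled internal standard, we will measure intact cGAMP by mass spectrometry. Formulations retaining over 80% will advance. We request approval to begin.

Review: Ion suppression would be most reviewers' first objection, and the labeled standard answers it.

My concern is that a protection test needs a working challenge, and this challenge has been pretreated. A material can emerge from treatment rich in protein yet missing a particular activity. If this serum cannot degrade cGAMP, even leaky liposomes will pass, only to lose their cargo in blood.

There is a specific reason to check. Commercial charcoal-stripped fetal bovine serum can lack the cGAMP-hydrolyzing activity of ordinary serum, leaving most free cGAMP intact overnight unless cells contribute active ENPP1. The cause is unknown and the evidence covers one product, so for human serum this is only a suspicion.

Before testing particles, incubate free cGAMP at 100 ng/mL in both stripped and unstripped human serum at 10%, sampling at zero and 20 hours. Use a serum that destroys most of it, and include that unprotected control in every run.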